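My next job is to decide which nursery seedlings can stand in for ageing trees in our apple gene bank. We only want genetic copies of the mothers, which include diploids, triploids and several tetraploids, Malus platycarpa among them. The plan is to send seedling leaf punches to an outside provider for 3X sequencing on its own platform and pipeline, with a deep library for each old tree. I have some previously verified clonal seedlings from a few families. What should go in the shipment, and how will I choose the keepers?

I should ship two extra samples of every mother, to be extracted independently and sequenced at 3X alongside her seedlings. Some tetraploid apples disagree with their own deep sequence badly enough at that depth for true copies to look outcrossed. With one unchecked threshold, I could compost exactly the plants we want. A single tetraploid control won't do, because others can behave normally with the same kit. Nor can I predict the gap in this provider's pipeline.

I'll include the verified clones and handle the data in this order.

1. I'll keep shallow calls with at least 10 reads for diploid families, 11 for triploid and 12 for tetraploid. Deep calls need 15, and I'll retain one SNP in each 1,000 bp.

2. Every seedling and maternal replicate gets two match scores against the mother's deep library, one for her homozygous sites and one for her heterozygous sites. Each needs 50 sites or more.

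3. Before combining families, I'll compare replicates across trees, including a normal tree of matching ploidy. Those that agree share cutoffs. If one of a pair is far down, I'll have it redone. If both are, I'll verify the deep library's identity and go over mapping and calling with the provider. A lasting gap puts that tree in a separate group.

4. For each group, I'll fit both cutoffs by fifth-percentile quantile regression on replicates and verified clones, with the heterozygous one depending on coverage and anchored to the clones. Seedlings clearing both are putative copies. Each cutoff loses about 5% of real ones.

5. Where a group has no verified clones, I'll reduce its heterozygous cutoff by the gap between ordinary replicates and clones. That can be around a point, which may be too little for an affected tree.

I don't know how often a loosened cutoff accepts a sexual seedling, and it may still reject copies. For any separately grouped mother, I'll keep the tree and all her seedlings until deeper genotyping supports a choice.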